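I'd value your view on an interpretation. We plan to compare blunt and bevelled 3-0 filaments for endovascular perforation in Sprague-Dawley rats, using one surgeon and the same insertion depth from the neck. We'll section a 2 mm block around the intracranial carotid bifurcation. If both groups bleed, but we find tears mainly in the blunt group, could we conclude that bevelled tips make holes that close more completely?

Your comparison assumes that two probes, both advanced without being seen, break through at the same place. In a curving vessel, a stiff probe may either slide round a turn or penetrate it, and changing the probe could change which happens. A fixed sampling window would then make a difference in position look like a difference in damage.

If the bevel catches in the carotid before the bifurcation, its holes will be missing from your blocks however wide they remain. You could end up crediting it with better closure for that reason alone.

For rats and these tips, that is only a suspicion. It comes from C57Bl/6 mice, in which the filament usually appears to perforate the proximal intracranial carotid, probably because it fails to follow a sharp bend. The site varies between animals, and probably with strain or filament size.

Map each tip separately in freshly euthanized rats, leaving the filament in place and tracing it from the carotid canal. Then collect the whole intracranial carotid in both groups, from the canal's inner opening into both terminal branches. Record each tear's position, and compare closure only among wounds that you have actually located.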